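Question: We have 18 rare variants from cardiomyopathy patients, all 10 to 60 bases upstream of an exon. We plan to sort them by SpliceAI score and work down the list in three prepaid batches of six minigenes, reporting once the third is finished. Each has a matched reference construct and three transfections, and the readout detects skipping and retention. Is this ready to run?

Best answer: You have a prediction standing between candidates and experiment, which causes trouble whenever unusual positives sink to the bottom and are never examined. Your interval includes branchpoints, where damaging variants can get a SpliceAI score of zero. Someone cutting a long list down would need to pick those by mapped position and also flag new acceptor dinucleotides downstream of the branchpoint.

But that loss requires somebody to be turned away, and three batches of six hold all 18 variants. The lowest scorer gets the same assay as the highest before you report anything. The score affects only your calendar, so keep the order and start the first batch.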